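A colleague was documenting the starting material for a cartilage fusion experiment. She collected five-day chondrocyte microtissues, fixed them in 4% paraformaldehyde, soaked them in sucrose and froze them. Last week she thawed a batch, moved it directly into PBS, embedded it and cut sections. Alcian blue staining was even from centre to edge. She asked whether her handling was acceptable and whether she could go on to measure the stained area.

Her handling is acceptable. A sudden move into protein-free solution is a concern for living, thawed microtissues destined for fusion. It can kill their outer cells, presumably by oncotic shock, and leave weakly stained seams in the later construct.

These samples were fixed before freezing. They had no living cells to lose, and their matrix records the tissue at collection, so graded serum washes would add nothing. She should measure the Alcian blue-positive fraction as planned, using several microtissues, comparable section depths and one threshold, while excluding folds and tears.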